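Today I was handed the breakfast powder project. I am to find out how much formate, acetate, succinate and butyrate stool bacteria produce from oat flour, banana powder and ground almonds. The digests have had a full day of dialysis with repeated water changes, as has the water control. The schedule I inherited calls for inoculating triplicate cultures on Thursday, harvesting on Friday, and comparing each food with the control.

Friday's numbers will tell me where the cultures ended, but I also need to know where they began. I cannot assume that all that washing removed the acids, and the water control knows nothing of what each food brought along. If oat formate starts high and drops, it could still finish above the control, and I would call a loss production.

So I will draw from every vessel as soon as it is inoculated, spin the samples promptly, and freeze the supernatants. Each food gets its own measurement. For every acid, I will take the later value minus that vessel's initial value, then deduct the corresponding change in the control. My table will include initial levels and replicate uncertainty, though good triplicates could just mean consistent carryover.

I will add draws at 5, 10 and 16 hours to catch passing formate or succinate peaks. Even then, I am only seeing production minus consumption.

Carryover is too sparsely documented for me to guess its size. I can check it by assaying uninoculated digest, multiplying by its volume fraction, and adding what the medium and stool supply. That total should match Thursday's readings.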